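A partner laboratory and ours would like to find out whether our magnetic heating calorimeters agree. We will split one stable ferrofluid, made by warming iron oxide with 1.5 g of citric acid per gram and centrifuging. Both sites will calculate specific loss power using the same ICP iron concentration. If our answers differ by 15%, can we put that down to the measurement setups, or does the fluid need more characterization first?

Your ICP value is sufficient for this comparison. In centrifuged fluids given that much warm citric acid, nonmagnetic iron often makes up around half the total. This matters when stating how well the particles themselves heat or comparing particle quality across formulations. You are sharing one fluid and one concentration, so it lowers both results by the same factor and cancels in their ratio.

Mix the stock well before splitting it. Agree on field amplitude, frequency, sample volume, starting temperature and the method for fitting the heating curve. At each site, run a water blank and repeated sample measurements. Multiply the blank-corrected initial slope by the sample's heat capacity to get power, then divide by the shared iron concentration times the heated volume. Express both results per gram of total iron.

Go ahead without further characterization. If the 15% difference exceeds the scatter between repeats, look for it in field calibration, thermometry and heat losses.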